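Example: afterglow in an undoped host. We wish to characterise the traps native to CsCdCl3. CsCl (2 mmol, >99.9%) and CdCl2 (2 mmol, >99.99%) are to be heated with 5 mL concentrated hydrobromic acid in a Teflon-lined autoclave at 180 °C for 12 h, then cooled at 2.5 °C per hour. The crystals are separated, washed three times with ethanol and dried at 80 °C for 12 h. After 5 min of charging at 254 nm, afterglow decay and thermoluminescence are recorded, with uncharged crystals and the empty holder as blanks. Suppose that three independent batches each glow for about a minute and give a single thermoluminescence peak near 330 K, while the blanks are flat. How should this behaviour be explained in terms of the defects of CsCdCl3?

Afterglow and thermoluminescence record carriers escaping from traps in whatever solid occupies the holder. Flat blanks show that the signal requires charged crystals, and three batches show reproducibility, but neither identifies the compound.

The salts supply 6 mmol of chloride. Concentrated hydrobromic acid is about 8.9 M, so 5 mL supplies roughly 44 mmol of bromide, making the halide pool nearly 90% bromide. At 180 °C the salts dissolve and cadmium exchanges its ligands freely. Bromide readily occupies chloride sites, so growing nearly pure CsCdCl3 would require an implausibly strong preference for chloride. The likely product is bromide-rich CsCd(Br,Cl)3, possibly close to CsCdBr3, and ethanol washing cannot remove lattice bromide. Substitution on this scale changes the band gap, emitting states and trap depths, and may change the crystal stacking.

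Residual salts or a minor second phase could also luminesce. Slow growth from an equimolar solution makes that a lesser concern, and even a perfectly single-phase product would still be the wrong host. With no CsCdCl3 present at all, a bromide-rich crystal could give a reproducible minute-long glow and a single peak near 330 K.

The behaviour therefore should not be assigned to native defects of CsCdCl3. It indicates fairly shallow traps, emptying near room temperature, in what is probably a bromide-rich caesium cadmium halide. Halide vacancies are candidates, but a glow peak cannot identify them. The synthesis should be repeated in concentrated hydrochloric acid, with structure and halide content confirmed by powder diffraction and elemental analysis, before the afterglow and thermoluminescence are remeasured. The same analyses will establish what the existing crystals should be called.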